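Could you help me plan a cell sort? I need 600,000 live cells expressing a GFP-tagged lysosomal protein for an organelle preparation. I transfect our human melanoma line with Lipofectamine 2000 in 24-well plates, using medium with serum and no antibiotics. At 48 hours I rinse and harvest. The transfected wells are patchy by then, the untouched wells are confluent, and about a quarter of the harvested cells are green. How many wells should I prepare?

Patchy wells beside confluent controls suggest that your rinse discards many dead cells. Lipofection can trigger caspase-dependent apoptosis even in your gentle medium, so address that before scaling up. Blocking it can raise both survival and the green fraction.

Run a triplicate pilot with the pan-caspase inhibitor Q-VD-OPh, matched DMSO, and untransfected cells. Twenty minutes before adding complexes, put 1 µL of 50 mM stock in DMSO into each 500 µL well, giving 100 µM. Leave it there until the 48-hour harvest, and include it in any fresh medium. Also try 10 and 30 µM, keeping the lowest fully effective dose. The pilot matters because evidence covers few cell lines.

Harvest floating and attached cells together, and stain with a viability dye. Yield per well is total cells × viable fraction × green fraction among viable cells. The number of wells you need is 600,000 ÷ (yield per well × your sorter's fractional recovery).

Rescued cells may remain stressed, so interpret lysosomal signaling cautiously, and omit the inhibitor if your question involves caspases.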